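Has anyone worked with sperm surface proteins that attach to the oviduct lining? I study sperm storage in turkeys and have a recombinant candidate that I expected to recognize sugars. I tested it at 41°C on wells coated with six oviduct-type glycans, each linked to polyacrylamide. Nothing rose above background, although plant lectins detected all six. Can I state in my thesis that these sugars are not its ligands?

**Best answer:** All six of your negatives share one carrier. They could therefore reflect an unsuitable presentation, and the plant lectins only establish that sugar is on the plate. Your protein may have different requirements.

Get each glycan as a human serum albumin conjugate as well. Plate the two versions next to each other at roughly 10 µg/ml, check the coating, and run a protein dilution series, subtracting the appropriate sugar-free carrier. Do this at 41°C and at 4°C, where weak interactions may emerge. Also try cells transfected with the relevant glycosyltransferases against empty-vector cells. Their mixed glycans can support an assignment without proving it.

If something binds reproducibly, check that soluble conjugate blocks it, beginning near 400 µg/ml, while a non-binding conjugate does not. Describe a hit on just one carrier as presentation-dependent and give its temperature.

Write "no detectable binding" only after both forms fail at both temperatures with sound controls. If the cells disagree, write "unresolved". There is little evidence on how often changing carrier uncovers a ligand, so your negatives may well hold.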